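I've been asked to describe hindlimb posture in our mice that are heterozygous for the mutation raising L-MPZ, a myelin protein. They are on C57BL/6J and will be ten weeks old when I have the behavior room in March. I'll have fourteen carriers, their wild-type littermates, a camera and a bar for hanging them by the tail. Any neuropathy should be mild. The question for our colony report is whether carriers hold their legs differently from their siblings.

The choice that matters most is how long I watch. Heterozygotes of this age and background tend to keep their legs apart at 1–2 minutes, then slowly bring them together, so their angles are narrower than wild-type angles at 4–5 minutes. Most wild types stay spread for six. Our usual 30-second clasping score would probably have me writing "normal" for mice with neuropathy.

So I need ethical approval for six continuous minutes of suspension, and I'll stop for any mouse in distress. Before filming, I'll fix the landmarks and the rule for picking frames, and name the late angle as my primary outcome. A colleague can code the files to hide genotype. I'll measure the angle between the hindlimbs at 1–2 and 4–5 minutes, then compare carriers with littermates as groups within each window. There is no established cutoff for calling one mouse affected.

The long test's advantage hasn't been established by direct comparison, so I'll also score clasping and the angle in the opening 30 seconds. A difference that appears only later means we keep six minutes. A clear difference from the start means future tests can be brief, using whichever measure separates the groups. If they never differ, I'll report a negative test that doesn't exclude neuropathy.

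Why would the legs close late? Mild motor impairment is likely, since these mice have slowed conduction and abnormal myelin, and wild types hold their spread. But mice also go still during long suspensions, and carriers might simply hang more passively. My timing check can't separate those explanations. I'll corroborate a late difference with motor nerve conduction and rotarod at 20 rpm, in three five-minute trials. Deficits would support a motor cause without ruling out passive hanging.

That affects how I word the report, but under either explanation I have to watch long enough to see the posture change. I'm requesting approval for six minutes.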